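A structural biologist would naturally expect tough collagen to withstand resin embedding better than delicate muscle filaments. With Technovit 9100, it is collagen's X-ray peaks that can vanish, by an unknown mechanism, while the filament peaks remain. What a treatment spares has to be found out by comparison.

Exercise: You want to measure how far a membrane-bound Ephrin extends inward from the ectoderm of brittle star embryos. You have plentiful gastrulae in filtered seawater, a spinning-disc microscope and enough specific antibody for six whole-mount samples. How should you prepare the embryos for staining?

Solution: A native distance must be measured in preserved material, where some features may be gone although others look fine. Fixation is your embedding step, and bright ectoderm, like the filament peaks, could distract from a loss.

Sea urchins show where to look. Most of their Ephrin signal occupies basal threads called cytonemes, which methanol and routine formaldehyde lose without spoiling ectodermal staining. Suspect a similar underestimate of reach in brittle stars.

Twenty minutes in PEM fixative keeps the urchin threads, so test that first. Add at least 20 volumes of 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, to drained embryos. Fix siblings in seawater formaldehyde, stain both with phalloidin, and spend your antibody on whichever preparation retains long basal projections.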